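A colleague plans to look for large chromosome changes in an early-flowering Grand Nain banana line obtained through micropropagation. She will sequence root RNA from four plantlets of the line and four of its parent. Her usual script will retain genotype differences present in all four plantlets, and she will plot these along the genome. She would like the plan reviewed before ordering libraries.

The sampling is suitable, but the script should change. Plantlets of one cultured banana line can carry different losses spanning megabases. Under a four-out-of-four rule, a single plantlet with the parental alleles removes even a loss carried by roughly 90% of the line. That happens on one chromosome of one triploid line. In some other lines the replicates agree, and she cannot know beforehand which kind she has.

She should take sites heterozygous in every parent sample, requiring depth over 10 and over five reads per called allele, and draw a separate map of newly homozygous sites for each plantlet. A cluster across adjacent genes stays even if it occurs once.

She should also budget for DNA genotyping. A reasonable allocation, though not one benchmarked against others, is roots from about 50 plantlets, plus three leaves, one stem, one rhizome and three roots from each of three plants and matching parent controls. The extra organs matter because shoots can retain alleles that roots lack.

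Order the libraries, and restrict the old script to cultivar point markers.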